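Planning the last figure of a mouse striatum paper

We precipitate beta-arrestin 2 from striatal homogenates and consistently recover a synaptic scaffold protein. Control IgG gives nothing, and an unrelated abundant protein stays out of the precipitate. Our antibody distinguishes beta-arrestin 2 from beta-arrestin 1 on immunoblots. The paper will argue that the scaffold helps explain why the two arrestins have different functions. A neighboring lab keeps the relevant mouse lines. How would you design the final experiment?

Best answer: Build it around a pulldown from beta-arrestin 2 knockout tissue. Your negatives detect stickiness and carryover, but both would pass if the antibody also grabbed beta-arrestin 1 with the scaffold attached. Selectivity for unfolded protein on a membrane does not guarantee selectivity in a homogenate.

1. Align the region your antibody targets with beta-arrestin 1 and any other plausible relative. Obtain a selective blotting antibody for each.
2. Prepare wild-type and knockout striatum together, matching buffer, total protein, antibody amount and washes. Wild-type tissue alone cannot separate direct capture of beta-arrestin 1 from its presence in a mixed complex. A knockdown is less conclusive because residual bait can still bring down partners.
3. Load input, IgG and IP samples from each genotype. Detect the scaffold and both arrestins, on duplicate membranes if their bands overlap.
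4. Examine the IP for beta-arrestin 1 however faint it is in the homogenate. Enrichment can reveal a protein that the input lane misses.
5. Check whether beta-arrestin 1 is more abundant in the knockout input. If so, that pulldown may overstate what happens in normal mice.

Now read the knockout lanes. When the scaffold and beta-arrestin 1 are present in the input but absent from the IP, you can say that scaffold recovery requires beta-arrestin 2.

When both remain above IgG, your antibody cross-reacts, and beta-arrestin 1 may associate with the scaffold. That does not exclude beta-arrestin 2, but it leaves the assignment open. Switch to an antibody that passes the knockout IP, or capture each tagged arrestin separately at similar expression. As a further check, precipitate the scaffold and blot for both arrestins, which also bears on your claim that they differ.

There is too little evidence to predict whether your antibody will fail. The test is also qualitative, so it will not apportion the wild-type signal between the arrestins or show direct binding.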